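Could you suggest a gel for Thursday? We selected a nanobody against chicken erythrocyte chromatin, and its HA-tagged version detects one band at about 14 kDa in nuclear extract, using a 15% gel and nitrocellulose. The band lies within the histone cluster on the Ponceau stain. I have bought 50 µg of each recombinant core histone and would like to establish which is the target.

The most useful lanes will be H2A plus H2B, H3 plus H4, and all four together, so include them on Thursday. A nanobody can give your band while binding only a heterodimer, probably because overlapping histones pair up again on the membrane. Individual proteins would then all look negative.

Alongside those mixtures, run extract and the single histones, ordered H2A, H3, H2B, H4 to keep partners apart. Mix equimolar amounts, around 0.5–1 µg each, matching each protein's load in its own lane. Keep your 15% gel and usual transfer, check Ponceau, and reserve duplicate extract and four-histone lanes for detection reagents alone.

A positive single lane means that histone suffices. A positive pair with negative components indicates partner dependence. This is documented for only one nanobody, so verify it with yours. Incubate strips carrying one histone with its soluble partner or buffer, wash, and probe, expecting signal only with the partner. Then compare subunits and assembled complexes by ELISA. Pursue modifications or variants if the complexes fail too.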